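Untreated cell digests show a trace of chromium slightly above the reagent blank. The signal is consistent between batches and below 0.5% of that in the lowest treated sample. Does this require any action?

No, this needs no corrective action. A trace of chromium is normal in untreated cells, since medium, serum and plasticware contribute small amounts that a reagent blank never sees. With ICP-MS, carbon from digested cells can also add a little signal at mass 52. At under 0.5% of your lowest treated sample, it is well within ordinary measurement variation and won't affect your conclusions.

Keep running untreated cells and reagent blanks with each batch. Subtract the reagent blank as usual and report the untreated value alongside the treated ones. If it falls below your quantification limit, report it that way rather than as zero.

Your existing batches give you a handy baseline, so note their range. I'd only investigate if the background climbed well outside it, or if you moved to doses low enough for it to reach roughly a tenth of the treated signal.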